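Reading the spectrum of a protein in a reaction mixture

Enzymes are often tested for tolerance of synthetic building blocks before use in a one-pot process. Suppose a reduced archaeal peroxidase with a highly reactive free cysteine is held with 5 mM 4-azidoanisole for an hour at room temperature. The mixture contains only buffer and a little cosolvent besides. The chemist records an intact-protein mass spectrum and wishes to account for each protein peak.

Most people would first match everything to the unchanged enzyme, reasoning that azides need copper and an alkyne. However, a reactive thiol can attack a millimolar aryl azide directly on this timescale. Add two candidates to the assignment table. One is the sulfenamide, at the azide mass minus nitrogen, here 149.15 − 28.01 = +121.14 Da. The other is sulfur loss at −32.06 Da, which requires deconvoluting below the parent. Precedent is sparse and does not predict amounts, so verify that both are absent with vehicle alone and after thiol blocking.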